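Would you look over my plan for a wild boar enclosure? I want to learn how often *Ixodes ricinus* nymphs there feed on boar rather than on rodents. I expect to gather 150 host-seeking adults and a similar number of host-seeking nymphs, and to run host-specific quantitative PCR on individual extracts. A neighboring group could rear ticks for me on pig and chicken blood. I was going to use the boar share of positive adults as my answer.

That share could mix two life stages. Some laboratory-reared, membrane-fed adults of your species test positive for the blood they took as larvae. How often wild adults do is unsettled, and results vary among labs, so check before assigning stages.

Begin cheaply by comparing repeatable two-host signals in adults, nymphs and extraction blanks. An excess in adults suggests that larval meals are showing, although no excess doesn't clear you.

Whatever you see, ask your neighbors for adults fed chicken blood as larvae and pig blood as nymphs, some freshly molted, plus pig-only controls. Add a chicken assay and run them all.

If chicken exceeds the control level, stop assigning stages. If both groups show it equally, fix contamination or specificity and rerun. If few meals register, you have no verdict. If pig is common and chicken absent, nymphal assignment is reasonable for the assay, hosts and ages covered.

With any outcome but the last, first try counting nymphs on the animals themselves, and label your adult detections "larval or nymphal meal, stage unresolved."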